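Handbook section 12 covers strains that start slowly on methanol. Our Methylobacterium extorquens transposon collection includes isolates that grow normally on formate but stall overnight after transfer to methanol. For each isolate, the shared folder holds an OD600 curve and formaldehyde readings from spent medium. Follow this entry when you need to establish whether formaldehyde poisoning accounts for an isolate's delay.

1. Inoculate isolate and parent near OD600 0.2, because stalled cultures supply little biomass.
2. Pellet 5 mL every two to three hours, assaying the medium separately. Unharmed mutants can release severalfold more formaldehyde without accumulating it.
3. Bead-beat pellets in a recorded buffer volume and assay with Purpald to measure what cells retain.
4. Multiply lysate concentration by buffer volume over total cell volume to correct for dilution.
5. Count colonies throughout, since toxicity predicts falling viability with internal levels above the parent's. Agreement supports poisoning but remains correlational.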